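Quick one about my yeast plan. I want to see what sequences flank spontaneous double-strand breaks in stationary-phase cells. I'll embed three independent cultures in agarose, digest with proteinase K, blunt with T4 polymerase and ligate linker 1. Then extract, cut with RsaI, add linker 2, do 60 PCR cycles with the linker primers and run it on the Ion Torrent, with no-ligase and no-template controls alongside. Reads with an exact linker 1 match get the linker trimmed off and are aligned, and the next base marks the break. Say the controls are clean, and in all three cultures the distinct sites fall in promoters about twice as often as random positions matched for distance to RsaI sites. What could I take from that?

Sixty cycles far exceed the roughly 35 to 40 needed to bring one molecule to plateau, so read counts will be distorted. Counting distinct sites removes most of that distortion, and independent cultures would not share chance jackpots.

Junction errors are a matter of scale. Polymerase errors and Ion Torrent homopolymer slips might affect roughly a few percent of junctions. The exact linker match discards many, and survivors usually shift by a base or two. Blunting also moves ends by the overhang length. Promoters span hundreds of bases, so such shifts cannot plausibly double their share. Matching for RsaI distance handles the main recovery bias.

The origin of the ends is less certain. Agarose limits shearing, and random shear would dilute enrichment. However, nucleases favour open promoter chromatin, and a few dying cells could supply many ends, which neither control would reveal.

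The result supports a reproducible, roughly twofold promoter enrichment among ligatable DNA ends from these cultures, and PCR or trimming would not explain it. The flanking sequences are usable, with the junction understood as the blunted end. Attributing the pattern specifically to living cells would additionally require comparison with viability-enriched, rapidly lysed cells.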